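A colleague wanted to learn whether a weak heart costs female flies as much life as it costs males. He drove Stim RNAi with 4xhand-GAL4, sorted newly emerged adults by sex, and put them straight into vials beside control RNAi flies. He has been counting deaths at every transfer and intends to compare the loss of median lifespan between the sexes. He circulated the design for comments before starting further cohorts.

Start the next cohorts by cutting both wings off every fly on its eclosion day, in both sexes and both genotypes. This knockdown produces torn and blistered wings, probably because hand is also expressed in the wing hearts, and the flies may become stuck to food or walls. Controls do not share that risk. In males, the apparent cardiac deficit can be inflated about 2.5-fold. That estimate is tentative and may not hold for females, so a sex difference in the present design could come from the wings.

Record damage, then clip regardless of appearance under equally brief CO₂. Follow at least three independent cohorts of about 30 per sex and genotype, with up to ten per vial at 25 °C and scoring every three days. Within each sex, subtract the clipped knockdown's Kaplan–Meier median from the clipped control's, and compare those deficits.

Run intact groups concurrently, since their extra deficit estimates the wing contribution for each sex. Before calling any difference cardiac, reproduce it with tinC-GAL4, which leaves the wings unharmed.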